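An effect can be large early in an experiment and gone by the end, because the system goes on changing while you wait.

Yeast mutants that make few DNA breaks struggle to assemble the structure joining paired chromosomes. Hold them in meiosis for a long time and some largely recover, probably by accumulating more breaks. Others barely improve, so the wait distorts their ranking.

In mice given a heart-damaging dose, injury markers can surge in the blood and return to baseline before any illness shows, probably as release slows and clearance takes over. Blood drawn from the visibly sick animal then gives false reassurance. In both examples, a convenient endpoint understates what happened.

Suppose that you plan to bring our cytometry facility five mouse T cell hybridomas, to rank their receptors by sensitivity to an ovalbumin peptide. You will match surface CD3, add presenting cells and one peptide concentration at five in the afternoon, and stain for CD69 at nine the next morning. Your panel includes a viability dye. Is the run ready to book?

Your night in the incubator resembles the yeast's arrest, and the morning stain resembles the delayed blood draw. We expect yeast to be the closer match, since CD69 accumulates towards a plateau. Weak receptors could thus be ranked too highly. In Jurkat cells, overnight catch-up can erase a difference of about tenfold in early sensitivity, which is why we recommend reading receptor comparisons at about four hours.

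Hybridomas may keep a different schedule, so book a pilot first, with samples at 2, 4, 6 and 20 hours. Select a time when the strongest line has cleared background but has not levelled off. For the full run, stop every coculture then, including anti-CD3 controls, and compare CD69 intensity over a peptide dilution series.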